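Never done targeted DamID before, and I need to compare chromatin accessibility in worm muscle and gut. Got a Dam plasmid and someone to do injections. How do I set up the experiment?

Express untethered Dam at trace levels in each tissue, using myo-3 for body wall muscle and ges-1 for gut. Excess Dam saturates the signal, so place it after an mCherry ORF, two stop codons and a frameshift. Alternatively, use leaky, uninduced heat shock promoter expression gated by tissue-specific FLP or Cre, which better matches Dam levels.

Have both constructs inserted in single copy at the same MosSCI or CRISPR site, since arrays express unevenly.

Grow worms on dam-negative E. coli for at least two generations, or bacterial DNA will swamp your libraries. Collect three replicates of a few thousand synchronised L4s, plus a no-Dam control.

Digest with DpnI, ligate adapters, digest with DpnII and amplify, expecting a Dam-dependent smear. Sequence, compare counts per GATC fragment with DESeq2, and check known muscle and gut genes first.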